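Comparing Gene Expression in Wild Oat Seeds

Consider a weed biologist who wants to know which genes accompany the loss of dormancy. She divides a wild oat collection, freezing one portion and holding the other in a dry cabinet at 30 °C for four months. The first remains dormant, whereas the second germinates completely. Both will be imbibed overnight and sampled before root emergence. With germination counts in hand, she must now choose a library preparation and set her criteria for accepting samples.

Complete germination does not guarantee intact RNA. Warm afterripening can leave the RNA Integrity Number (RIN) about two units lower, even in imbibed seeds. If dormant samples score 8 to 9, budget for 6 to 7 in their stored counterparts, which a conventional cutoff of 7 could exclude altogether. Evidence across species is thin, so first measure the gap in paired pilot extractions. Then arrange acceptance near 6 and apply one suitably tolerant library preparation throughout. Because a single treatment changes both integrity and dormancy, statistical correction for RIN risks removing true expression differences.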